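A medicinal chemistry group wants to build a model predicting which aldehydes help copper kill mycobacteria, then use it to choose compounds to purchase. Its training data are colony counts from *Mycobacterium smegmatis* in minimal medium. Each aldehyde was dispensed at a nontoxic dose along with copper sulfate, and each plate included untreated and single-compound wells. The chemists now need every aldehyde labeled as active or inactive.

Add a 24-hour pretreatment arm beside simultaneous addition before labeling any aldehyde inactive. The reason follows from what produces a colony count.

Under schedule s, let untreated cells yield N(s) colonies. Aldehyde alone multiplies this by a(s), and copper alone multiplies it by c(s). Independent action would give N(s)a(s)c(s). Write the actual combination count as N(s)a(s)c(s)k(s), where k captures the interaction.

Dividing the combination by aldehyde alone leaves c(s)k(s). Dividing copper alone by untreated leaves c(s). Therefore, with controls matched for time in medium:

log10 k(s) = log10(combination / aldehyde only) − log10(copper only / untreated).

Negative values mean sensitization, and positive values mean protection. Nothing in this calculation cancels s, so one schedule cannot establish even the sign under another.

In *M. tuberculosis*, para-hydroxybenzaldehyde sensitizes after pretreatment but appears protective when added simultaneously, while methylglyoxal does the reverse. That protection is unquantified, and other species need testing. Repeat both arms independently and label each compound separately for each schedule. Otherwise, the model may learn to reject real sensitizers.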